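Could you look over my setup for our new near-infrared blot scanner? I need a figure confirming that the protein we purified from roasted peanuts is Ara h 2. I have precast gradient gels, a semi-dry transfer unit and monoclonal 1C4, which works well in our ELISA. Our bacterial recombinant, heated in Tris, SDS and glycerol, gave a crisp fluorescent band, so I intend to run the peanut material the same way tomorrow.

Add DTT before you run it. Without reduction, 1C4 can miss roasted-peanut Ara h 2 completely while still detecting the recombinant, and you cannot count on a better scanner to recover it. Your crisp band validates nothing about the natural sample. Neither your ELISA nor the protein's many disulfides justify leaving reductant out.

1. Make 4× buffer with 200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and a trace of bromophenol blue, plus a DTT-free batch.
2. Mix each protein 3:1 with each buffer and heat at 95 °C for 10 minutes.
3. Load 2 µg per lane on duplicate gels, spacing the two treatments apart.
4. Stain one with Coomassie. Transfer the other to nitrocellulose and apply 1C4 at 1:1,000, then your fluorescent secondary.

A reduced doublet near 16–18 kDa supports identity even if its untreated partner is invisible. Do not convert fluorescence into a ratio of natural to recombinant protein. The evidence for this behavior is qualitative, so use the paired lanes to check it on your equipment.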